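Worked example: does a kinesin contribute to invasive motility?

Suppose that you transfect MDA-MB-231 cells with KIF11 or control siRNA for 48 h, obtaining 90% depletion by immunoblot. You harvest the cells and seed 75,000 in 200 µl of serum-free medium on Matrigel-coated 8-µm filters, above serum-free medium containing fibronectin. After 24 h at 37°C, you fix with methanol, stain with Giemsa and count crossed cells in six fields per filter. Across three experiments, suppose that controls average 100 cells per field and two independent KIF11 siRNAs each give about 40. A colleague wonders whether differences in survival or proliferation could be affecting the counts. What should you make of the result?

Let's ask what we actually put on each filter. Seeding 75,000 cells cancels the difference in cell number from the first 48 hours, but only helps if those cells are otherwise comparable. KIF11 is Eg5, the motor that separates spindle poles. With 90% depletion, dividing cells arrest with monopolar spindles, round up, and often die or slip into an abnormal tetraploid state.

Could extra division in the controls explain the gap? We would need a 2.5-fold expansion in 24 hours without serum, which is implausible, although some growth could contribute.

Arrest and death are much more serious. If 60% of the depleted cells were unable to participate, and the rest moved normally, we would get exactly 40 against 100. MDA-MB-231 cells cycle roughly every day or so, giving many of them time to hit the block before seeding. That fraction is entirely plausible. Both siRNAs would agree because this is an on-target effect, and trypan blue would pass living, arrested cells as healthy.

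So we have 60% fewer crossed cells, but cannot attribute that to a motility function of KIF11. Mitotic arrest and cell loss probably explain much of it. We should measure viable cells, apoptosis and phospho-histone H3 in parallel serum-free wells at seeding and at 24 hours. Normalising to live cells alone won't remove the arrest problem. To test motility, we can track interphase cells during a few hours of acute Eg5 inhibition, or repeat invasion with both groups held outside mitosis before KIF11 is lost.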